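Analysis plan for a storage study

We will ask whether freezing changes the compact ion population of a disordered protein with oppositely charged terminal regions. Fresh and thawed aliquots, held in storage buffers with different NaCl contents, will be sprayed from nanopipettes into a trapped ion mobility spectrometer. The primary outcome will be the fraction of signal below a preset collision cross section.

All aliquots will be exchanged into pH-matched 20 mM ammonium acetate without NaCl, because salt differences could mimic freezing damage. In nanopipette-sprayed acetylated α-synuclein, even extra ammonium acetate can favour extended ions. With NaCl, the direction reflects expansion in solution and is not set by sodium adducts.

Since our protein may differ, one fresh aliquot will also run at 100 mM. Compact fractions will come from intensity-weighted distributions summed over all charge states. We will compare storage groups at 20 mM unless that check gives more compact ions, in which case all will use 100 mM.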